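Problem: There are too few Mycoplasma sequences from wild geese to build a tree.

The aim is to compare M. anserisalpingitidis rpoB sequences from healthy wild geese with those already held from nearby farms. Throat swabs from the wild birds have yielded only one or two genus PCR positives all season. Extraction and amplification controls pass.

The likely cause is the sampling site. Cloacal carriage extends beyond farms to healthy wild geese, where most birds may be positive although throat swabs rarely are. Collect new swabs, turning each gently against the lining 1–2 cm inside the vent. Repeat the genus screen with an inhibition control, identify M. anserisalpingitidis by species PCR, and sequence rpoB from those samples. Yields are uncertain because data are scarce, so compare both sites on a few fresh carcasses where permitted. Similar wild and farm sequences will not alone prove transmission.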